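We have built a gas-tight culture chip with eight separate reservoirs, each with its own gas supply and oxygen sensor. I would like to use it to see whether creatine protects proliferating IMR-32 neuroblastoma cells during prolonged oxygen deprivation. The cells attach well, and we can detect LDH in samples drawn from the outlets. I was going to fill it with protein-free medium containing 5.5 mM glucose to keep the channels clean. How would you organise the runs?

I would accept some fouling and use complete medium with 10% serum. Protein-free medium could erase most of the injury, apparently by quieting protein synthesis until glycolysis covers the ATP bill. Creatine would then have no damage to prevent.

**Validate first.** Only one neuroblastoma line underpins this advice, and results in other cells disagree, with serum restriction aggravating hypoxic death in some non-neuronal tumour lines. Assign reservoirs to all four combinations of serum or none and oxygen or none. Across repeated runs, collect at 24, 48 and 72 hours, seeking substantial damage short of total loss.

**Load unstarved cells.** Hold the exposure medium under 95% N₂/5% CO₂ for around 15 hours. Introduce it as hypoxia starts, carrying creatine, vehicle or 5 µg/mL cycloheximide. That translation blocker should show you what protection looks like.

**Correct the readings.** Take blanks from identical medium in a cell-free reservoir, and maxima from Triton-lysed replicates of each condition. Percent release equals 100 × (sample − blank)/(maximum − blank).

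**Interpret any rescue.** Assay protein synthesis before attributing it to energy buffering, because lower demand would also protect.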